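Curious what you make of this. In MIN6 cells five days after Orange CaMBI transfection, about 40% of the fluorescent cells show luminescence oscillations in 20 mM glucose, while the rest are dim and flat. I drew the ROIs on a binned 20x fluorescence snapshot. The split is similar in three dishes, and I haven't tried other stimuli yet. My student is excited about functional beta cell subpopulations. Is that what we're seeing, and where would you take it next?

Possibly, but first rule out inactive sensor. Overexpressed Orange CaMBI can form puncta, leaving cells fluorescent but dim and unresponsive in luminescence. MIN6 may do this too, and your binned snapshot could hide it. Noise could also mask oscillations in weak expressers. Either would give a similar split in every dish.

- Redraw the ROIs on unbinned, high magnification fluorescence and brightfield images, blind to responses, to exclude punctate cells, clumps and dead cells. If puncta are common, use less DNA or image earlier.
- Plot oscillation amplitude against fluorescence, which reports expression independently of calcium. If responders are mostly the high expressers, suspect sensitivity. If high expressers are flat, suspect aggregation.
- After an hour in 2.8 mM glucose, record baseline, 20 mM glucose, 30 mM KCl and finally 5 µM ionomycin. Exclude cells that fail ionomycin.

Evenly filled, comparably expressing cells that respond strongly to KCl but repeatedly ignore glucose would support your student. I'd then confirm with Fura-2 in untransfected cells and move to primary islets, since MIN6 heterogeneity can reflect culture drift.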